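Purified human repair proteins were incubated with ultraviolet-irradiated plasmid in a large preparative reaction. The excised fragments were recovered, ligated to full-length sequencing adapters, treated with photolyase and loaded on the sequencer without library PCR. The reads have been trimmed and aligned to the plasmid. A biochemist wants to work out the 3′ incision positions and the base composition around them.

Hastily discarding reads with adapter-like downstream flanks would create a false depletion here. That filter is needed when library PCR primes inside unligated fragments, after which trimming removes genuine bases. These libraries had no such PCR.

Each sequenced molecule therefore needed a ligated adapter, so the adapter junction marks the fragment's end, and trimming exposes that end. Count incisions immediately beyond the aligned 3′ ends, respecting strand and keeping reads whatever their flank. Then divide the surrounding base frequencies by those at plasmid sites similarly spaced from dipyrimidines.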